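A variant caller's job is to list the changes in a sequenced genome. One caller accepts large deletions only when read depth falls far enough. Real ones can fail this test, possibly because coverage is patchy, and an affected person then appears to be merely a carrier.

Fly geneticists lose mutants when they screen transposon excisions by PCR product size. A line with a normal band may still lack detectable protein, possibly owing to a tiny, remote regulatory change. Both screens throw out true cases that depart from the expected picture.

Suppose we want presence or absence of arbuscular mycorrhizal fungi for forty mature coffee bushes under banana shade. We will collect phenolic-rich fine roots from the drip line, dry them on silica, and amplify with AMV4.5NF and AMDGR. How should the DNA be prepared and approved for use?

Approval is where such a screen could enter our work. A purity limit would act like the depth or size test, and extracts that absorb oddly but amplify well would be the missed deletions and mutants. We would waste roots and leave colonised bushes unscored.

On the limited evidence available, soil-kit extracts of coffee roots can work at A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts with slightly better values can fail. Rely on method and amplification.

1. Extract 250 mg of ground root with a bead-beating soil kit that has an inhibitor-removal filter.
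2. Dilute to a nominal 20 ng/µL, regardless of ratios.
3. Amplify 2 µL in 25 µL for 35 cycles, annealing at 58 °C.
4. Approve extracts giving a band near 300 bp if the no-template control is blank.
5. Before replacing a failure, try more and less template, and spike it with amplifiable DNA to test for inhibition.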